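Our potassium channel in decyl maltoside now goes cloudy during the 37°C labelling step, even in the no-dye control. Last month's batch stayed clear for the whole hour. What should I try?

I'd first suspect that this batch has a different DM concentration. Its CMC is about 0.09% (1.8 mM), so dilution into detergent-poor labelling buffer easily leaves too little, while heavy spin concentration can leave a destabilizing excess.

In order, I would check these:

- Make fresh buffer with about 0.2% DM, including for any desalting step. If you concentrated much further this time, repeat gel filtration and label before concentrating.
- Keep 150 mM KCl throughout, since many potassium channels lose stability in low potassium, and check the pH at 37°C.
- Match last month's protein concentration or halve it, and spin at 100,000 g for 20 minutes to remove aggregates that seed more.
- If you are labelling cysteines, reduce with fresh 1 mM TCEP to reverse crosslinking, then desalt just before adding maleimide.

To tell these apart, hold small aliquots at 37°C for an hour: unchanged, with an extra 0.2% DM, with extra KCl, diluted twofold in fresh DM buffer, and with TCEP. Include buffer alone, then compare cloudiness and soluble protein after spinning.

You may also be able to skip 37°C altogether, since maleimides and NHS esters usually label well in one to two hours at room temperature or overnight at 4°C. Confirm the tetramer by gel filtration afterwards, and make a fresh prep if most runs in the void.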